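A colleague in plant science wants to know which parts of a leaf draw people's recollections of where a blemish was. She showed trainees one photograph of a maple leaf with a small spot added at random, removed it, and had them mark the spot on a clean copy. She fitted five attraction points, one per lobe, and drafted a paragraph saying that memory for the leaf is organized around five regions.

The five regions were an input to this fit. It cannot discover a sixth, and it reduces a band along the leaf margin to a point. Moving the points to the lobe tips would leave the count untested. Single responses also carry little signal. For now, she should write that five was imposed and may be too low.

Serial reproduction would let shared biases accumulate into a measurable map:

1. Begin about 500 chains at uniformly random positions.
2. Display leaf and spot for one second, pause one second, and collect the response with the leaf randomly shifted on screen.
3. Give that response to someone new to the chain, repeating about 20 times. If viewers share a prior and sample their posterior, the positions converge to that prior.
4. Compare late rounds, and continue if the distribution is still moving.
5. Smooth the endpoints with Gaussians around 0.04 of image size for a natural photograph, or 0.025 for an outline, guided by within-chain standard deviations. For finer detail, average one Gaussian per chain, using its mean and its covariance plus λ²I, with λ around 0.015 to 0.02.
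6. Record each region's position, strength and elongation. Count only peaks found in both halves of the chains and across smoothing widths.

Random filler trials should leave the map unchanged if there is no carryover. Chains run within individuals check whether the prior is shared. Because unbiased responses also collect where noise is low, she should test whether neighboring errors point the same way more often than chance, and measure precision separately with same-or-shifted judgments across a grid.

Any count needs its smoothing and viewing conditions beside it. Very brief exposures can simplify the map, and noise or low contrast can alter it. The result will describe group memory for one spot on this photograph over seconds.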